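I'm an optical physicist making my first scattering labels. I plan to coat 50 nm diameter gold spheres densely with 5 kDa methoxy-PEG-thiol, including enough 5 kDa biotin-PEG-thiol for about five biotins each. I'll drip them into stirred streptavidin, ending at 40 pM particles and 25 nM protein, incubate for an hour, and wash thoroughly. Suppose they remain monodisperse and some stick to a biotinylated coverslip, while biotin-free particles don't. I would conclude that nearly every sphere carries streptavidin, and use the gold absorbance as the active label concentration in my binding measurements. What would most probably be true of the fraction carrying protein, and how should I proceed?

Is there enough streptavidin? Five biotins on 40 pM particles gives 200 pM biotin, so protein is in roughly 125-fold excess. Dripping particles into that excess should suppress bridging. Is an hour enough? At 25 nM, exposed biotin should be captured within minutes, even with a considerably slowed on-rate.

What about counting statistics? A Poisson mean of five leaves under one percent of spheres with no biotin. But that needs five usable biotins, and five is only the intended number. Do the two thiols attach in proportion? They have the same length and anchor, so roughly, yes, provided five refers to their share of the grafted layer.

Are those biotins then available, as free biotin would be? Here I have doubts. Streptavidin buries biotin in a deep pocket and must come right up to the chain end. These biotin chains are no longer than their densely packed neighbors. Chain ends spread throughout a brush, and biotin is somewhat hydrophobic. The brush is also built to repel protein. Ends do move and visit the surface, and curvature helps, but binding could be far slower than in solution. With only five biotins, there is little reserve. An average of one captured protein would leave 37 percent of spheres bare.

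Would the checks notice? No. Bare spheres stay monodisperse too. Some specific sticking shows only that some spheres are active, while absorbance counts them all.

I think a substantial fraction, possibly most, could carry no streptavidin, though I cannot give a number. I would not equate absorbance with active concentration. I would put the biotin on a longer PEG than the background, for example 5 kDa among 2 kDa chains. Then I would measure the active fraction by depletion with excess biotin beads, reading supernatant absorbance at its plateau against a sample blocked with free biotin.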